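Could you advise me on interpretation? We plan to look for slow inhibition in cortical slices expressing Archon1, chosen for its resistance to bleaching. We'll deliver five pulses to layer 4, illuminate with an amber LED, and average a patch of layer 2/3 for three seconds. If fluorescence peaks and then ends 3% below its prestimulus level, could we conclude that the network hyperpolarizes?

Not from that trace alone. Your measurement sums everything in a piece of tissue, and compares it with an earlier moment. When other material affects the light and changes meanwhile, it writes its own time course into the result. People imaging calcium through a mouse's skull meet this: running can produce a rise and then a sag even with a calcium-insensitive protein, possibly because the amount of light absorbed by blood changes.

Your slices have no circulation, but they do have fluorescence of their own, which may fade under illumination. That explanation is untested, but the decline does occur. Since Archon1 dims with hyperpolarization, you could report inhibition where there is none.

Resistance to bleaching in single cells under a laser doesn't carry over to wide-field tissue recordings. With lamp or LED light, plan for roughly 4 to 5% loss in three seconds, enough to explain your whole undershoot. Record matching sweeps without pulses in each field, subtract them, and divide by resting fluorescence. Then apply that correction to a separate unstimulated sweep. Believe the undershoot only if it clearly exceeds what remains there.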